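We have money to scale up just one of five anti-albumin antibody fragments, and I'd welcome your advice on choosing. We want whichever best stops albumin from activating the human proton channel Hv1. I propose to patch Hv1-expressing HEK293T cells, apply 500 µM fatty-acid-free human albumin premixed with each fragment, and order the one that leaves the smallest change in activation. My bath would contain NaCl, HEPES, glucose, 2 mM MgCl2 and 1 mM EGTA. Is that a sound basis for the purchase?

All five fragments could look like excellent blockers, even if none blocks anything. Bath EGTA, a metal chelator, shifts human Hv1 in HEK293T cells by about −40 mV and masks albumin's action before any antibody is involved. You could end up buying on the strength of noise.

Switch to 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with neither EGTA nor EDTA. Exchange the fragments into this solution too, so that their storage buffers bring in no chelator.

Record whole-cell voltage families before and after albumin alone, each mixture and each fragment alone. Calculate conductance as current divided by the difference between step and reversal potentials, then fit Boltzmann curves for the midpoints. Albumin alone lowers the midpoint by around 40 mV in this bath. If it fails, sort out your stock and solutions before ranking anything.

Score fractional block as 1 − (shift with mixture/shift with albumin alone), using the same fragment-to-albumin ratio throughout. Order the fragment that gives the greatest block while leaving the channel unaffected on its own.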